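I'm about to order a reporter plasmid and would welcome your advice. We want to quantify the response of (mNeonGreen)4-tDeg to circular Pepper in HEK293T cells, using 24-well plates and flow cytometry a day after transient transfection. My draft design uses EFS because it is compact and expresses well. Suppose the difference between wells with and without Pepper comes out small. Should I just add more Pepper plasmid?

Most people would add Pepper first, and that might recover some contrast, but the dependable fix is the promoter. In your system, EFS produces bright cells in the absence of Pepper and only about twofold activation. Extra RNA cannot darken that control. With UbC, the background is nearly dark and activation is roughly tenfold.

Change your order to UbC-(mNeonGreen)4-tDeg. Transfect triplicate wells with and without circular Pepper at 500 ng per plasmid, change the medium after 5 h, and read them 24 h later. Report the ratio of mean fluorescence, with Pepper over without.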